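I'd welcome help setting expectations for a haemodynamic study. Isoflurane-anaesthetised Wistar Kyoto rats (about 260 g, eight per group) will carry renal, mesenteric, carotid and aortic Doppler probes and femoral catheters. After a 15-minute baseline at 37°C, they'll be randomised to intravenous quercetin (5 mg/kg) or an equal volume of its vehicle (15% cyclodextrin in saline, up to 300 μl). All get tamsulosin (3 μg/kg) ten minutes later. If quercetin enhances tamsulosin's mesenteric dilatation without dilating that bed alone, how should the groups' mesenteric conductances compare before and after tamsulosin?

Mesenteric conductance should be similar in the two groups at baseline and remain similar during the ten minutes after quercetin or vehicle. After tamsulosin it should rise in both, with a larger rise in the quercetin group. The curves should therefore overlap until tamsulosin is given and then separate.

Tamsulosin blocks α1-adrenoceptors, relieving sympathetic constriction of the mesenteric vessels. If quercetin enhances that action without dilating the bed itself, its effect will appear only once the blocker is present. Your pre-tamsulosin interval tests the absence of an independent effect, and the subsequent response tests the enhancement.

I did consider whether the vehicle could distort this comparison. The maximum injection is roughly 2% of blood volume in a 260 g rat, so it might cause a small, brief haemodynamic shift, and cyclodextrin can bind some drugs. However, both groups receive the same volume and cyclodextrin dose, with ten minutes to settle before tamsulosin. Any such effect should be largely shared and does not change the expected pattern.

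Calculate conductance as the mesenteric Doppler signal divided by mean arterial pressure, and express it relative to each rat's own baseline, since probe signals vary between animals. Tamsulosin will tend to lower pressure, so flow may stay level or even fall while the bed dilates. For example, unchanged flow with a 20% fall in pressure means a 25% rise in conductance.

The main comparison is the change from the immediate pre-tamsulosin value, assessed as a group-by-time interaction or as the area under the response curve over a prespecified period. Report the pre-tamsulosin difference with its confidence interval as well. Your hypothesis predicts a difference near zero at that stage, followed by a greater conductance increase with quercetin.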